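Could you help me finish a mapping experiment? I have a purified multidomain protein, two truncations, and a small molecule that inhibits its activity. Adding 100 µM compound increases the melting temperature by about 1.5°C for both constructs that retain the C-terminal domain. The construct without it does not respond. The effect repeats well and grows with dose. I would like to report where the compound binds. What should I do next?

Hold off on the assignment, because a detergent sticking nonspecifically to that domain could reproduce everything you describe, including the dose dependence.

First, run all three constructs with 100 µM CHAPS beside your compound, in identical buffer and solvent, and subtract each vehicle melting temperature. Reports are mixed, and detergents can stabilize or destabilize, so see which way and how far your proteins move. Matching patterns leave specificity unresolved.

Next, titrate by an independent binding method. Claim a site only if binding plateaus with sensible stoichiometry. Otherwise, report just a domain-dependent interaction.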